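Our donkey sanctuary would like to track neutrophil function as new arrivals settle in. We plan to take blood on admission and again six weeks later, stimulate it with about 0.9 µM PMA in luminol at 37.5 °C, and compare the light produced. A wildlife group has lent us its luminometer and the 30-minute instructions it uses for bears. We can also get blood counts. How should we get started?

First find out when donkey blood peaks in your hands. Bears peak at about 10–15 minutes, whereas horses take around 50–60 at your concentration and temperature. The horse estimate is itself tentative and may not transfer to donkeys, but it gives good reason to doubt a half-hour run. Stopping on the upslope would understate the response, and a donkey whose cells simply reacted sooner at six weeks would seem to have gained capacity.

1. Choose a few donkeys, including newcomers and settled residents. Set up stimulated tubes and buffer controls within 30 minutes of sampling.
2. Keep them dark and warm, and measure every 5 minutes for no less than 90 minutes.
3. Plot the values as you go. Continue any run whose maximum is among its latest points.
4. Set one duration for both visits that takes even the slowest animal well into its decline. Repeat this pilot if the PMA concentration or temperature changes.
5. Divide readings by each visit's neutrophil count, then compare complete curves using a mixed model with a random intercept per donkey and autoregressive errors within runs.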